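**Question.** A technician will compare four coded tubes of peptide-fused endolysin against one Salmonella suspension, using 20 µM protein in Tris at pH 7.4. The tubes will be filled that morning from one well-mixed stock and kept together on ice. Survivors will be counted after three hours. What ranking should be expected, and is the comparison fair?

**Model answer.** Several samples share one setting, which can distort a ranking if their optima differ. Gene-finding programs, for instance, are unequally handicapped by a shared length of DNA around their training genes. Among distinct fusions, one may seem inactive in this Tris yet kill in HEPES or at pH 8.0, so rejecting it requires crossing buffer, pH and time.

These tubes, however, hold the same preparation. There are no differing optima for the buffer to favour, and whatever it does to one it does to all.

Expect a tie within counting error. Run the comparison in the single buffer as planned, calculating each log reduction against an enzyme-free control plated at the same time.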